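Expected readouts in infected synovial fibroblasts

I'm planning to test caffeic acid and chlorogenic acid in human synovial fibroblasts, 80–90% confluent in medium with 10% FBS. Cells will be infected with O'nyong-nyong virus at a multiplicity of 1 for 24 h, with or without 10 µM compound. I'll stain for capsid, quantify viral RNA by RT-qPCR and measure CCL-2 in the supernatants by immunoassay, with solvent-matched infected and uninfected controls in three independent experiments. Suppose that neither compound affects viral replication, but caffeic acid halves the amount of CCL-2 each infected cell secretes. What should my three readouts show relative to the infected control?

Capsid staining shows how many cells are infected and how much viral protein they contain, while RT-qPCR measures the viral RNA that has accumulated. Both follow replication. The immunoassay measures CCL-2 released into the medium over 24 hours, which depends on the number of secreting cells and the output of each. CCL-2 can therefore fall while the viral readouts stay put.

All three could fall if the compounds damaged the cells, but that would take substantial toxicity within a day. For these two phenolics, 10 µM is a mild dose, and toxicity generally needs much higher concentrations. Nearly confluent fibroblasts in 10% serum are also robust, so there is no good reason to expect cell loss to shape the result.

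With either compound, the percentage of capsid-positive cells and their staining intensity should match the infected solvent control. Viral RNA should also be unchanged, at a fold change of about 1, with Ct values agreeing within normal experimental scatter.

With caffeic acid, CCL-2 should fall to about half the infected control value, provided infected cells supply most of it. Any unaffected secretion from uninfected neighbours would make the drop somewhat smaller. With chlorogenic acid, CCL-2 should match the infected control, assuming it has no effect of its own on secretion.

This pattern would mean that caffeic acid dampens the CCL-2 response to infection without acting as an antiviral.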